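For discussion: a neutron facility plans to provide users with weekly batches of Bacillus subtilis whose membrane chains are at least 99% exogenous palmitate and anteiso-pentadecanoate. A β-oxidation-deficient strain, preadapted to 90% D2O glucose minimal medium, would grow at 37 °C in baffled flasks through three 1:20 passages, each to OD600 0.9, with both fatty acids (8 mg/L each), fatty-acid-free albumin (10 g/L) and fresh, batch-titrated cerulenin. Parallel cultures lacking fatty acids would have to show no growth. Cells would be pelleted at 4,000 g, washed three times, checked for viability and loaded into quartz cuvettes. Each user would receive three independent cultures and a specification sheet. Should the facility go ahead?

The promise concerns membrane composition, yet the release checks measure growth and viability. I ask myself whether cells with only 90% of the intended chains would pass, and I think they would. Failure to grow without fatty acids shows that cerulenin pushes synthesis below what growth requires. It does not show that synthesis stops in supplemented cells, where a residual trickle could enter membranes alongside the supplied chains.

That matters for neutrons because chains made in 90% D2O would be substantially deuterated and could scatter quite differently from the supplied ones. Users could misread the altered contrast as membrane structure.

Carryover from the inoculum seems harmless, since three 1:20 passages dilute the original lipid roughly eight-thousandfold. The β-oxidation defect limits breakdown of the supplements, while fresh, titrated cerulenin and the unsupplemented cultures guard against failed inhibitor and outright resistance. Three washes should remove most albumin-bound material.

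But does diluting the original molecules tell me when to harvest? It does only if nothing replaces them while the cells adapt, and that is untested. Reasoning cannot supply the true number of passages. It has been found experimentally for cerulenin-blocked B. subtilis in this medium that clearance and adaptation take about five to eight, although the evidence is thin and the cause unsettled. Three passages therefore risk leaving an unknown amount of native chains.

I would not approve the three-passage schedule. The facility should budget for five to eight, retain the no-growth controls, and analyse fatty acid methyl esters by GC-MS at each passage. It should harvest only when unsupplied species and deuterated, cell-made chains together fall below 1%, and put the harvest's measured composition on the sheet.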